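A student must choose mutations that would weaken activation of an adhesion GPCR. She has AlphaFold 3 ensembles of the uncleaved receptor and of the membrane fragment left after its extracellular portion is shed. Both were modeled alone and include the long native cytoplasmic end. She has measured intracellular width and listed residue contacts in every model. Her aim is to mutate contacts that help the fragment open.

**Question 1. What is the natural first approach, and why can it fail?**

Most people would discard low-confidence residues and target contacts peculiar to open models. However, AlphaFold 3 can thread the disordered C-terminal tail into the cavity meant for G protein or arrestin. Helices arranged around this false partner may form contacts that owe nothing to shedding. Those contacts remain after the tail's coordinates are discarded, so she could spend months mutating the wrong residues.

**Question 2. What should she do before choosing?**

Above all, she should predict both forms again without the tail. She begins by viewing the original models intact, counting those with an occupied cavity, and comparing their widths with the others. This check matters because the rate and size of the effect are not established.

Using related structures and the drop in pLDDT, she sets one shared endpoint just after helix 8. She checks that this helix survives and that a nearby endpoint behaves similarly. The uncleaved input omits the signal peptide, while the fragment starts at its cleavage site. Each gets 20 seeds with five models apiece.

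She records whether the N-terminal segment enters the ligand pocket. She then makes two-dimensional histograms of two intracellular Cα distances, equivalent to class A positions 3.50 to 6.36 and 5.58 to 8.47, and of two pocket distances, marking available active and inactive structures.

**Question 3. Which contacts then deserve mutation?**

She first compares each form before and after shortening, setting aside contacts tied to opening that disappears. She next compares the shortened forms and favors contacts associated with greater opening in the fragment. That opening could reflect tethered agonist docking or training bias, and model counts are not equilibrium populations. She should therefore test each mutant in a recruitment assay, with a control for surface expression.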